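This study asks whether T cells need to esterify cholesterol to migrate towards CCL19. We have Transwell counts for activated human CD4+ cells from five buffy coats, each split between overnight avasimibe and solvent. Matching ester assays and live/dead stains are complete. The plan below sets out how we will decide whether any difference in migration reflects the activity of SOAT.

A quick verdict could credit SOAT with another enzyme's work. Avasimibe also curbs glucosylceramide synthase in these cells, so ceramide accumulates while hexosylceramide declines. We will measure both in plasma membranes and calculate, per donor, (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with solvent). Results consistently under one will flag suppression. Since the consequences for migration are unknown, we will repeat the Transwells with pactimibe, matched for ester loss, and the selective synthase inhibitor eliglustat. Reproduction by pactimibe alone, with stable sphingolipids, will support SOAT. Reproduction by eliglustat alone will support the synthase. D-PDMP is too unselective to decide this.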